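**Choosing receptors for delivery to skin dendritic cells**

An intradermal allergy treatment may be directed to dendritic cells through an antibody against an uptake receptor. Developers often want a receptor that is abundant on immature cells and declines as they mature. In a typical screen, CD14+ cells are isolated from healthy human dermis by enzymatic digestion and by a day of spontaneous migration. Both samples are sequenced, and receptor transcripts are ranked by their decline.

Such a ranking is meaningful only when both samples represent one cell type. Even with autofluorescent cells removed, the dermal CD14+ compartment comprises sedentary CD1c− macrophages and migratory CD1c+ dendritic cells. A receptor confined to macrophages will be plentiful after digestion and nearly absent after migration. It may thus head the list and direct the treatment to the wrong cell.

The correct design purifies CD14+CD1c+ cells by both routes. Tissue is dissociated with a marker-sparing collagenase, and living single CD45+HLA-DR+ cells are cleared of T cells, B cells, XCR1+ cells and autofluorescent macrophages. Fluorescence-minus-one controls for each route define the double-positive region, including its CD1c-dim edge. The digest's CD14+CD1c− fraction is sequenced separately to reveal which candidates are chiefly macrophage receptors.

Support for this scheme comes from few donors and is inconsistent across laboratories. Investigators should establish in their own tissue that the CD1c− fraction is retained after migration and does not gain CD1c when cultured alone. Inflamed skin requires separate validation.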